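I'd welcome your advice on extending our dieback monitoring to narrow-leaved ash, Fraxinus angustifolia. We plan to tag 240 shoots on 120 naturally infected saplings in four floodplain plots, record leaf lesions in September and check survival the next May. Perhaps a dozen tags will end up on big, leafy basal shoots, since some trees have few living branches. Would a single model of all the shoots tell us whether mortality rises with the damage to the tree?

A single pooled fit could mistake a difference between kinds of shoot for a difference between trees. In naturally infected saplings of common ash, shoots with over 20 leaves suffer less leaf necrosis and far less mortality by the next growing season than others, although they usually spring from the collars of the worst trees. The support for this is a modest number of shoots compared without matching. It is untested in narrow-leaved ash, so record vigour there without assuming that it protects.

I would proceed like this.

1. Rate crown dieback on every sapling each year, and use that as your measure of tree damage. It does not depend on where the tags go.
2. Tag the terminal shoots of two accessible lower branches. Wherever you tag a basal shoot, note its origin and try to tag an ordinary shoot on the same tree.
3. In September, count leaves, leaves with lesions and leaf scars. Flag shoots with more than 20 leaves, borrowing the common ash cutoff as a starting point.
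4. In May, score shoots as living or dead, and as missing where girdling has occurred below the annual shoot.
5. Compare necrosis and mortality between flagged and ordinary shoots within the same plot and year, and within trees where you have pairs. This stops a lightly diseased plot or season from passing for an effect of vigour.
6. Model shoot death against crown class, allowing for plot and sapling, once with the flagged shoots and once without.

A gap that persists in step 5 is grounds for keeping the groups apart, while one that clearly disappears is grounds for pooling. With only a dozen basal shoots, expect too few deaths to tell. They should make little difference to overall mortality, though they will carry more weight in your worst crown class.

Plan on presenting both fits side by side, together with the flagged shoots' share of the sample, leaf necrosis and mortality.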